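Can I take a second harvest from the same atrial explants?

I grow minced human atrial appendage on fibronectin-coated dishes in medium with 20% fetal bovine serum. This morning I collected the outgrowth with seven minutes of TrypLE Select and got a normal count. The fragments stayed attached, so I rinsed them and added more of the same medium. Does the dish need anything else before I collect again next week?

Best answer: Rinsing and refeeding should be enough. Repeat harvests can collapse in serum-free cultures, probably because TrypLE strips the fibronectin and the medium does not replace it, leaving emerging cells with little to grip. Those dishes should get fresh fibronectin at 10 µg/mL after each collection. Your medium, however, contains 20% serum, which supplies attachment proteins every time you feed, so you have no reason to add a coating step. Keep your usual feeding schedule and collect again when the outgrowth approaches confluence.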